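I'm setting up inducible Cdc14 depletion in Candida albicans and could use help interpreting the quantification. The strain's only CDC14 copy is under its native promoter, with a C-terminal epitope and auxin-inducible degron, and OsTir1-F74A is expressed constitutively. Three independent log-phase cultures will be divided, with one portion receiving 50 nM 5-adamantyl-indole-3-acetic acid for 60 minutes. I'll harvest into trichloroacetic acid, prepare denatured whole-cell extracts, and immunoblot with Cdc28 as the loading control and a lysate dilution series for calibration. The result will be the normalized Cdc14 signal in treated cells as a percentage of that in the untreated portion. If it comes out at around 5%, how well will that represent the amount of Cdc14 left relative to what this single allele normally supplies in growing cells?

Your untreated portion stands in for normal expression, so the main question is whether it has already lost Cdc14. OsTir1 can degrade tagged proteins without added auxin, and splitting a culture wouldn't cancel that. If the baseline were halved, your 5% would really be 2.5% of normal. However, substantial leakiness is mainly a problem with wild-type OsTir1. F74A has an altered binding pocket that favours the bulky ligand and gives very little basal degradation, so I would expect a small correction at most. Comparing the same tagged allele with and without OsTir1 would measure it if you needed to.

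The portions could also differ in cell-cycle distribution, since Cdc14 abundance varies through the cycle and its loss affects cell separation. But both start from the same asynchronous culture, and an hour's redistribution is very unlikely to produce much of a twentyfold drop. Cdc28 should remain steady over that time, while harvesting into trichloroacetic acid preserves the levels present at sampling.

I would take about 5% as a good estimate of the Cdc14 remaining relative to what this tagged allele normally supplies, meaning roughly 95% depletion averaged across the population. Extend your dilution series below one in twenty, say to one in forty or eighty, so that the treated band falls within the calibrated range.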